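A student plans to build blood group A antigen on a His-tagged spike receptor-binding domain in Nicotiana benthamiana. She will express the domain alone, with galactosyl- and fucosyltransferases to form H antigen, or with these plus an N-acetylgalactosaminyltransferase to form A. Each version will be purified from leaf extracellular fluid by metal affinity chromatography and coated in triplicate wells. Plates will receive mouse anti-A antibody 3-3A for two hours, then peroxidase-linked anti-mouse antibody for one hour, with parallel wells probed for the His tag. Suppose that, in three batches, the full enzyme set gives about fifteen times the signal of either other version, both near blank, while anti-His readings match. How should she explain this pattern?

The A transferase needs UDP-GalNAc in the Golgi, and the student has added no enzyme or transporter to boost its supply. Because plants lack mammalian mucin-type O-glycosylation, one might doubt that enough of this donor is available. However, a shortage would lower the A signal and could not create a fifteenfold increase. The leaves evidently supply enough for detectable product, even if conversion is incomplete.

The controls establish what the antibody is recognising. Near-blank readings for the domain alone exclude appreciable binding of either antibody to the protein or ordinary plant glycans. The H version shows that the precursor is insufficient, while matching anti-His readings rule out unequal coating as the explanation.

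She should conclude that the enzymes reproducibly assembled blood group A antigen on the secreted domain. The galactosyltransferase adds galactose, the fucosyltransferase adds α1,2-linked fucose to form H, and the final enzyme adds α1,3-linked GalNAc to that galactose, completing the epitope recognised by 3-3A.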